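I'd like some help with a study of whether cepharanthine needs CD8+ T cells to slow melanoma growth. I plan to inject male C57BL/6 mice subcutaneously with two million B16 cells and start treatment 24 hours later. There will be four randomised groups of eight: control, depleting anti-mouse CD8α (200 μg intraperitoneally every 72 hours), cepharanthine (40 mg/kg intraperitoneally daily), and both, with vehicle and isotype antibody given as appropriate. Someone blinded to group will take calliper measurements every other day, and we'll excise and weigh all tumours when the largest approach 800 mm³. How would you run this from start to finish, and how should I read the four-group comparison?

CD8α also marks some dendritic cells, but these largely support CD8 responses anyway, and your regimen normally removes the great majority of CD8 T cells. Neither collateral nor incomplete depletion is likely to mislead you.

Implant, randomise, start all treatments at 24 hours, and confirm depletion in blood by CD8β staining. Track body weight and blinded volumes (length × width²/2), then harvest everyone together, probably at around two weeks.

Analyse log tumour weights by two-way ANOVA, testing the drug-by-depletion interaction. If cepharanthine slows growth with isotype but loses that advantage over antibody alone, its effect needs CD8 cells. A reduced benefit suggests partial dependence, and an undiminished benefit suggests independence.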